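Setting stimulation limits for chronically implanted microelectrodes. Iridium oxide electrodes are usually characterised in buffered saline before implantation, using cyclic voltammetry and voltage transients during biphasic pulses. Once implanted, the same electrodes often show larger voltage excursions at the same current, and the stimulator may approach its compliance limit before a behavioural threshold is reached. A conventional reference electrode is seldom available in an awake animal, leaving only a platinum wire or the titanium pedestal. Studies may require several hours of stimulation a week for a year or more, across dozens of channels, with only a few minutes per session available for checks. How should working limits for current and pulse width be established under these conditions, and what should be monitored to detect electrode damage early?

Set limits from in vivo voltage transients, since saline can overestimate injectable charge severalfold. Start with charge-balanced, cathodic-first pulses of 200 microseconds per phase. After subtracting access voltage, keep polarisation comfortably within minus 0.6 to plus 0.8 V versus Ag/AgCl. Use a platinum wire carrying no current as the reference, allowing for offset and drift. For typical intracortical tips, 4 nC per phase is a conservative starting ceiling for tissue. If compliance limits current, lengthen pulses within that charge or share stimulation across electrodes.

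Each session, automate a fixed, low-current transient on every channel, with weekly impedances and unstimulated controls. Rising access voltage suggests tissue or connection changes, rising polarisation suggests coating loss, and abrupt impedance drops suggest leakage. Pause channels shifting persistently by roughly 20%. If all shift together, check the reference and return.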